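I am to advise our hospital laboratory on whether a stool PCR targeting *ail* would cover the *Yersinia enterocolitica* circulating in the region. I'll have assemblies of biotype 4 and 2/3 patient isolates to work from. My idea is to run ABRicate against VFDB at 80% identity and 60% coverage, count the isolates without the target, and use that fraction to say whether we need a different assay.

My recommendation rests entirely on the negatives, and I can't yet trust them. With one VFDB version, this screen misses *ail* in whole collections of carriers of these very biotypes, while listing their other virulence genes. I could end up rejecting a perfectly useful PCR target.

Bakta 1.10.1 annotation followed by scripted extraction recovers those carriers. Screening alone would do only if my unchanged pipeline found *ail* in confirmed carriers of our lineages and not in a non-carrier. I'll annotate, extract the gene and base my advice on that count.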